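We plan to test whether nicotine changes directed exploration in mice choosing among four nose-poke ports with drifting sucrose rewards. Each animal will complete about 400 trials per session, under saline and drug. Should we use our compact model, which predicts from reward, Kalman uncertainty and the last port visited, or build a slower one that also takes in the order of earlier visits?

The compact model sets an unmeasured influence, the pull of older choices, to exactly zero. If such an influence exists, the fit credits it to whichever free term looks most like it. In protein crystallography, a manganese ion labelled as zinc can refine quite happily as a partly empty zinc site, so an error of identity becomes an error of amount.

Recently visited ports have low uncertainty, so habitual returns would depress your exploration weight. Should nicotine loosen those habits while reducing exploration, you could see no effect. People do repeat choices from several trials back. For your mice, treat this as a suspicion, and check it by regressing choices on several lags of choices and rewards.

I would build the second model, because a last-choice term may leave perseveration uncontrolled. Give each port a trace that starts at zero. After each trial, multiply all traces by 1 − α and add α to the chosen port's. Estimate α between zero and one, with nicotine shifts on both α and the trace's weight. Also cross-validate a bonus counting the distinct other ports sampled since the last visit, which in people can rival Kalman uncertainty. Return to the compact model if α is near one under both treatments.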